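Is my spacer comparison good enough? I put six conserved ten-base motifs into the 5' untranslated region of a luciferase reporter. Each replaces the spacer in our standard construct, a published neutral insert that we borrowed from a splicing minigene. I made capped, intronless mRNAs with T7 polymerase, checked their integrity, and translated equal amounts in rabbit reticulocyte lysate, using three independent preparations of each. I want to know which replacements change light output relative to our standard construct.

The usual approach is to compare everything with one spacer, and its weakness is that the spacer may be active itself. This matters for inserts placed between competing splice sites. A sequence selected for lacking exonic enhancers and silencers can still carry an intronic element that suppresses the proximal site, hiding candidates that do the same. There you would check for conserved intronic motifs and build the baseline from several unrelated inserts.

You are adding finished, intronless mRNA to a translation lysate. No splice sites are being chosen, so a hidden splicing element has no splicing ratio to distort. Your standard construct is also the very thing you want to compare against.

Go ahead with the ordinary analysis. Subtract the no-RNA background, confirm that the readings are in the linear range, and divide each signal by that of the standard from the same run. Analyze the log ratios across your independent preparations, allowing for six comparisons. Report each result as a fold change relative to the standard construct, with a confidence interval.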